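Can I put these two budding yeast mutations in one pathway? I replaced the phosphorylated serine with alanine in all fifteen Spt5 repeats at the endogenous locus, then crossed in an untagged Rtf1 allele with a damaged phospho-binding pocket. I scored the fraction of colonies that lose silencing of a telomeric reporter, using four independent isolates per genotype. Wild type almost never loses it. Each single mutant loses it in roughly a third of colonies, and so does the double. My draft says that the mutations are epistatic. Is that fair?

Start by matching your allele's repeat count to that of the natural gene, because a pathway assignment should rest on native length. Budding yeast Spt5 has fifteen repeats, and so does your allele, so the ordinary analysis applies.

The count matters when substitutions are built on a shortened array. The missing repeats are then a third mutation, which can turn epistasis into strong synergy even though the short control looks normal. You removed none, so your four genotypes are enough. Here is how to finish.

1. Calculate the frequency for each isolate, then the mean and its uncertainty for each genotype. Your biological replicates are the isolates, however many colonies you counted.

2. Call the single-mutant frequencies a and b. With negligible background, independent effects predict a + b − ab in the double, whereas epistasis predicts about the larger of a and b. For you, that means about 56% against 33%.

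3. Compare the double with both predictions, allowing for uncertainty in the singles too. If it agrees with a third and falls clearly below the independent prediction, call it epistasis. If the scatter covers both, score more isolates.

4. Bring in the binding evidence. A shared pathway is more convincing when the domain you damaged recognizes the phosphate you removed, as the Rtf1 pocket does.

5. Score a second phenotype in the same strains to see whether the relationship extends beyond this reporter. A tagged partner would call for tagged wild-type controls with each Spt5 allele, but yours is untagged.

Provided the replicates separate the two predictions, keep your sentence. You can write that the mutations are epistatic for telomeric silencing and that this supports a shared pathway.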